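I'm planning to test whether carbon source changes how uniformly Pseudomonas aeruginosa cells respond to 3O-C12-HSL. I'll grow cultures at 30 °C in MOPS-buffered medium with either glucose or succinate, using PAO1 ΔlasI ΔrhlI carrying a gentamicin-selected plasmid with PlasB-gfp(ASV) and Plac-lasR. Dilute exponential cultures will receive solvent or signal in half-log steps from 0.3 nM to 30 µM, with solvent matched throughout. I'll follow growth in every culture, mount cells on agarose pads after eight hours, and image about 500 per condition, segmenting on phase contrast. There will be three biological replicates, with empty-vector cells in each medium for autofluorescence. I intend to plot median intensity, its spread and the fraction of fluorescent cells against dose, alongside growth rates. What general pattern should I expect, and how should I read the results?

You should most likely see a sigmoidal rise in median fluorescence in both media, with one broad population shifting upward and perhaps a dim tail. Deleting lasI removes feedback through signal synthesis, and Plac-lasR largely uncouples receptor supply from its native regulation, so there is little reason to expect a bistable switch. Relative spread will probably be greatest at low to intermediate induction and narrow toward saturation, with plasmid copy variation keeping it above zero. I am less sure which carbon source will give the tighter response.

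Several possible distortions look minor. Solvent is matched, MOPS limits the alkalinization on succinate that would hydrolyze the signal, and phase segmentation keeps dark cells in the count. Plac is not subject here to the glucose repression familiar from E. coli. Autofluorescence may vary with carbon source, but you have a blank for each medium. Those empty-vector cells also lack basal reporter expression, so exceeding their brightness does not itself show a response. Your solvent-only reporter cells supply that baseline.

The larger risk is that the same dose leaves the two cultures at different expression levels. Succinate usually supports faster growth, which can change GFP dilution, plasmid dosage and the density reached by eight hours. The unstable GFP reduces the dilution effect without eliminating it. A dimmer population tends to look relatively noisier and puts fewer cells above a threshold, even when its underlying response is just as uniform. A rising fluorescent fraction therefore need not mean separate on and off populations.

Run the experiment as planned, and compare relative spread between media at matched background-corrected median intensity as well as at matched dose, treating the three cultures as your replicates. If the curves of spread against median coincide, carbon source is mainly shifting sensitivity or output. If they separate consistently while both cultures remain exponential, you have evidence that it changes uniformity, possibly through growth rate.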